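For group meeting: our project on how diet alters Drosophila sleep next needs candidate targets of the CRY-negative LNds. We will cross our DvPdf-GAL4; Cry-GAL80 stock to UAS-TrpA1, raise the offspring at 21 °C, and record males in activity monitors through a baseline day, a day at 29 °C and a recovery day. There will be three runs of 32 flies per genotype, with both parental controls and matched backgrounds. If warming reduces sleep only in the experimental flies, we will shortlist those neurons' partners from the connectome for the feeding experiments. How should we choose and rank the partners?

Any ranking inherits our assumption about which cells caused the sleep loss. Heat itself changes sleep, but both parental controls experience it, and matched backgrounds remove most genetic explanations. TrpA1 should be largely quiet at 21 °C, with the baseline day exposing any leak. Nearly a hundred flies per genotype should resolve a change of an hour or so. We could therefore believe the phenotype.

Its source is less certain. We want about three CRY-negative LNds per side, six cells in all. DvPdf-GAL4 also drives in roughly sixteen PDF neurons and a few other CRY-positive clock cells, so GAL80 has to silence about three times as many cells as it spares. If it failed in just a quarter of them, the unwanted cells would nearly equal our targets, and they could include the wake-promoting large LNvs. Modest TrpA1 expression may be enough to make them fire. Any driver expression outside the clock network could also escape Cry-GAL80 altogether. Neither parental control would reveal this, because neither expresses TrpA1 through the driver. The stock may well be clean, but we could otherwise spend months on the wrong neurons' partners.

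The connectome poses a smaller problem. Contacts of one or two synapses are unreliable, whereas ten or more recurring on both sides are probably real. Raw counts favour large neurons, so the share of a partner's input is a better guide to influence. Peptide signalling could bypass these contacts, which is tolerable for a candidate list.

Before shortlisting, we will cross this stock to a strong UAS-GFP reporter and examine about ten male brains and nerve cords after the same temperature schedule, co-stained for PDF and PER. If expression is confined to the expected LNds, we will rank their downstream cell types by input share, requiring at least ten synapses in each hemisphere, and take the top five with usable drivers. If other cells appear, the shortlist waits until a cleaner driver reproduces the sleep loss.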